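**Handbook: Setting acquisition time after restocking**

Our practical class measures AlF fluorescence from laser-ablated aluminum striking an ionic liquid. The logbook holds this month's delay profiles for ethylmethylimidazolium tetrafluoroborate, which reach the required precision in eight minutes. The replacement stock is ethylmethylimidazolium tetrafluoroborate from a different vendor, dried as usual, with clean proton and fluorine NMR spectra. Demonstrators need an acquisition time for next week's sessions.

The fluorescence arises when aluminum takes fluorine from the liquid and the probe excites the escaping AlF. Changing anion can alter that yield more than tenfold, even at similar fluorine exposure. This stock is the same salt, so the logged response applies.

1. Keep the logged fluence, because signal depends on it.
2. Average for eight minutes, because the expected yield is unchanged.
3. Integrate over the usual delay window, which excludes wall-scattered AlF.
4. Compare the first profile with the logbook to catch ordinary instrument drift.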